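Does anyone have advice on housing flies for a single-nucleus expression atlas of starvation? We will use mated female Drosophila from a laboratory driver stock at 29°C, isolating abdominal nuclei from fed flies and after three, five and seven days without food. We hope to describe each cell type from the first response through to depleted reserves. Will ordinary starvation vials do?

If yours are based on phosphate-buffered saline, they could cost you your last library. For at least one lab genotype, females at 29°C die sooner on that than on mineral agar, where survival stretches to about ten days. Neither medium guarantees that late flies are depleted, so check triglyceride and glycogen near death before describing reserves as spent. For your atlas, house all the starved groups on mineral agar, made as 2% agar with the ions, trace metals and acetic acid buffer from the published holidic diet and none of its other components.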